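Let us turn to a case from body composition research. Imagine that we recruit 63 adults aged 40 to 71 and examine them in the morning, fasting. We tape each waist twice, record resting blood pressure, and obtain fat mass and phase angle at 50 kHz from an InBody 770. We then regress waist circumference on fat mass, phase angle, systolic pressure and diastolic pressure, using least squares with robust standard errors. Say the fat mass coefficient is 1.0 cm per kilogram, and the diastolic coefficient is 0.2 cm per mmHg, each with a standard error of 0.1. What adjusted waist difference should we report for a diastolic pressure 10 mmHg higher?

We should report a waist about 2 cm larger for a diastolic pressure 10 mmHg higher, with a 95% confidence interval of roughly 0 to 4 cm, holding fat mass, phase angle and systolic pressure constant.

To get there, we multiply both the coefficient and its standard error by ten, giving 2 cm and 1 cm. With 63 participants and five fitted parameters, including the intercept, we have 58 residual degrees of freedom and a t multiplier of almost exactly 2. The interval thus extends about 2 cm on either side, and the p-value is close to 0.05. The fat mass coefficient does not enter this calculation, because we are comparing people with the same fat mass.

We might wonder whether systolic and diastolic pressure are too closely correlated for us to trust a separate coefficient for either. They would have to move almost in lockstep for the model to be unable to distinguish them. In adults of this age, their correlation is typically around 0.6 to 0.7, partly because arterial stiffening raises systolic pressure without raising diastolic. That overlap enlarges the standard error by roughly 25 to 40%, and it does not bias the coefficient. More importantly, our standard error of 0.1 came from the model containing both pressures, so it already includes that loss of precision. Severe collinearity would have shown itself as a much wider interval, and we have no further correction to make.

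We can therefore write that, among adults with the same fat mass, phase angle and systolic pressure, a diastolic pressure 10 mmHg higher was associated with a waist circumference 2 cm greater (95% confidence interval approximately 0 to 4 cm).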